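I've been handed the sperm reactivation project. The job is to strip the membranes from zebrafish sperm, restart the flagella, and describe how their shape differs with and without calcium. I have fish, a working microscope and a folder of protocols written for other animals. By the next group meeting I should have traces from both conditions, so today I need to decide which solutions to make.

Normally I'd copy a millimolar ATP recipe, get it running in EGTA and add calcium last, but that could give me nothing to trace in calcium. ATP buys speed at the cost of how many sperm restart, and calcium steepens the cost. For zebrafish, as little as 150–200 µM may stop everything at pCa 4 while the control still moves.

So the calcium tube has to decide my recipe. I need eight mixtures: 50, 100, 150 and 200 µM ATP, each with either 0.1 mM CaCl₂ or 0.1 mM EGTA. All get 50 µM ADP to make the beat rate less variable. I'll count moving and still cells before timing any beats, so that a few fast ones don't sway me.

Whichever level leaves the most sperm beating steadily in calcium goes into both conditions. I expect about 50 µM, though the evidence is slim and I'll recheck if I change buffers. My slides should show the fraction beating next to the traces and say that these slow frequencies aren't physiological.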